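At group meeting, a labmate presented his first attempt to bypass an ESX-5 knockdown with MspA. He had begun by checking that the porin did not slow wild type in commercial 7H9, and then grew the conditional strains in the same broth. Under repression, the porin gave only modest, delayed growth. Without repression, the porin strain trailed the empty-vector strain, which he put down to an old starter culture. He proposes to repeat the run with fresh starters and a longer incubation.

The repeat needs a different medium. An unrepressed porin strain that trails its vector control should raise suspicion of metal sensitivity. Commercial 7H9 supplies both copper and zinc, and each is sufficient to inhibit this kind of strain, so eliminating just copper would leave him with the same difficulty. His preliminary check could not detect this, because wild type carrying MspA is unaffected. Longer incubation might merely allow adapted cells or suppressors to emerge.

He should build the broth from its separate ingredients, leaving out copper, zinc, iron, albumin and Tween, and add 0.5% glycerol and 0.01% tyloxapol. Everything will grow more slowly, so all controls belong in that broth, with matching antibiotics. If yields are too low, iron is the tolerated metal and can return as 40 mg/L ferric ammonium citrate.

Rescue would mean that the repressed porin strain keeps up with unrepressed cultures while EccD5 remains depleted and the repressed vector strain stalls. Support for this advice is limited to one M. tuberculosis strain on glycerol, so he should test his own by reintroducing the metals one at a time.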